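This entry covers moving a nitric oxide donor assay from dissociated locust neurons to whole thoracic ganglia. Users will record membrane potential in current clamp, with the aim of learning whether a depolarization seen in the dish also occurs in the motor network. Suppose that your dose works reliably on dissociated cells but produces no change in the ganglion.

Locust ganglia synthesize NO, so test that contribution before blaming synapses. Endogenous synthase activity hides a donor response in B19 neurons of the snail Helisoma. The same is unproven in this assay, and the snail recipe is a starting point.

1. Incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole. This is the key step, intended to shut off the tissue's supply.

2. Hold other ganglia in vehicle equally long, because time or solvent could change responsiveness.

3. Measure resting potentials. Saturation by native NO is a working explanation only if inhibited cells alone go on to respond and start lower by about that response.

4. Reapply the original donor dose, which needs no synthase. Recovery with inhibitors alone indicates masking, though a circuit could still mediate it.

5. Skip cadmium and low-calcium saline, because they also disturb the recorded neuron's calcium entry.

6. If the response stays absent, confirm enzyme block and donor access, then investigate synaptic input and changes caused by dissociation.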